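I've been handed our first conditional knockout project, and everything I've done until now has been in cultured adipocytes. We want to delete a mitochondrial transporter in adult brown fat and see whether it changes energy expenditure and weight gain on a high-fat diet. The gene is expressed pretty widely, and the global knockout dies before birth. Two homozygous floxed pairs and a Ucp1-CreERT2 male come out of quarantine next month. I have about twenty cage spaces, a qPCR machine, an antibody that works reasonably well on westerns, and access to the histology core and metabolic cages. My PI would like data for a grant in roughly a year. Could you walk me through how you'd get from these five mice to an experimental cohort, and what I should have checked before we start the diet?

I'd use two generations of crosses, which makes a year feasible for one cohort. Confirm all five genotypes and their backgrounds, particularly B6J versus B6N, which differ at the mitochondrial gene Nnt. Keep one floxed pair breeding and rotate the Cre male through the other female and spare floxed daughters. Then cross Cre-positive flox/+ offspring to flox/flox mice. A quarter of the pups will be Cre-positive flox/flox and a quarter Cre-negative flox/flox controls, arriving around month four.

Use the first of these for a pilot, and breed Cre-positive flox/flox males to flox/flox females so that every subsequent pup is usable. Five or six synchronized trios should give 10 to 12 per genotype of one sex over one or two rounds, born around month seven. Budget six cages for breeding, four for stock and the pilot, and ten for the cohort. If breeding lags, use the second-generation mice directly.

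For the pilot, give three or four mice per group tamoxifen in corn oil, 75 mg/kg intraperitoneally for five days, at eight weeks, with animal protocol approval. Include oil-treated Cre-positive mice to detect leak. Three weeks later, check brown fat by qPCR within the floxed exon, western and histology, comparing inguinal fat, liver, heart, kidney and hypothalamus. Aim for roughly 80% protein loss, since other cell types retain the gene. If protein lingers, wait longer, and if mRNA does, repeat dosing.

Though highly selective, this driver can recombine in a few choroid plexus cells, which that panel misses. Any effect is uncertain, but your gene is widely expressed. Cross the male early to a Rosa26-tdTomato reporter, dose identically, and survey organs, including brain ventricles, before finalizing the panel. Reporters recombine easily, so test positive sites for your deleted allele. If you skip this, claim specificity only for tissues tested and name the choroid plexus as unexamined.

Give the whole cohort tamoxifen, because it affects fat itself, and allow three to four weeks of washout. Record baseline weight, body composition if available, and calorimetry, then feed 60% fat for 12 weeks, finishing around month twelve or thirteen. The pilot and baseline data can support the grant meanwhile.

Choose housing temperature beforehand, since 22°C activates brown fat and 30°C largely quiets it. Analyze expenditure by ANCOVA with body mass as a covariate, and recheck deletion at the end, because newly formed adipocytes escape it.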